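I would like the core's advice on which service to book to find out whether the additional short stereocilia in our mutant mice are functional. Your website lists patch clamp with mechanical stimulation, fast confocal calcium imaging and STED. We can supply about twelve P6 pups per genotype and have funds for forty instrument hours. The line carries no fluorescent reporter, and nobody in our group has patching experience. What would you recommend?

We recommend fast confocal calcium imaging with fluid-jet stimulation, booked with staff assistance. It can show whether individual extra stereocilia admit calcium when the bundle is deflected. Patch clamp sums current over the whole cell, so it cannot readily identify the contributing rows, while STED shows where proteins sit without establishing function.

You don't need a reporter, because a membrane-permeant dye can be loaded into acute explants. We would divide the forty hours as follows.

1. Spend about eight hours on a pilot with two pups per genotype. A reasonable start is 5 to 10 µM Fluo-4 AM or Cal-520 AM for 20 to 30 minutes, followed by a wash. Begin with inner hair cells if they show the phenotype, since their thicker stereocilia are easier to resolve. Continue only if the extra rows can be distinguished.
2. Use about twenty-four hours for six to eight pups per genotype, imaging several cells each at a matched cochlear position. Aim for a few hundred frames per second or use line scans, because an early signal at the tip distinguishes local entry from calcium spreading from elsewhere. Use the normal second row as a positive control, and confirm that a transduction blocker abolishes the signals.
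3. Keep eight hours in reserve. If AM loading is too weak, use them for staff-operated patching to deliver dye directly, which gives better contrast but fewer cells. Otherwise, spend them on STED of phalloidin and a tip-link protein such as PCDH15.

A reproducible, blocker-sensitive tip signal would be good evidence of function. Silence is less conclusive, since those stereocilia may not have been adequately deflected. A stronger jet can split such bundles, so we would repeat the same stimulus after a small offset step toward the tallest row and check whether more tips respond. If the rows prove too crowded to resolve live, STED plus patch clamp is the fallback, though the evidence will be indirect.

Please contact us before timing the matings, as staggered litters let you image two or three P6 pups per session. Fix each pup's second cochlea so STED needs no extra animals.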